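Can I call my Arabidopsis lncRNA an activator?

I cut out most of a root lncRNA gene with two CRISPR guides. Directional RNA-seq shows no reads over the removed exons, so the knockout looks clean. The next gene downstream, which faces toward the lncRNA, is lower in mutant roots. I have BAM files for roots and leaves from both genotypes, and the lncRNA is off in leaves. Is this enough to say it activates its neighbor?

Not yet. Empty exons show that the DNA is gone, but a promoter may remain, possibly upstream of the annotation. If you removed its termination signal, transcription could now enter the facing gene as antisense and may lower its expression.

Start by splitting uniquely mapped root reads by strand and viewing both genotypes through both flanking genes. Zoom in on faint signal. Find every wild-type RNA that begins outside your cuts and finishes between them, then trace it in the mutant. Do this on the other strand too, since an unannotated RNA could be invading your upstream neighbor.

Next, count by strand from the surviving promoter to the first cut, and from the second cut to the neighbor. Both alleles contain these windows, so you can test them between genotypes. Confirm any extension with long reads or strand-specific RT-PCR. If the promoter is silent in leaves, a drop there needs another explanation.

An extension would leave normal function open, and you would need to restore a terminator to test whether it causes the drop. Even without one, you must still distinguish the RNA from its transcription and from a deleted enhancer.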